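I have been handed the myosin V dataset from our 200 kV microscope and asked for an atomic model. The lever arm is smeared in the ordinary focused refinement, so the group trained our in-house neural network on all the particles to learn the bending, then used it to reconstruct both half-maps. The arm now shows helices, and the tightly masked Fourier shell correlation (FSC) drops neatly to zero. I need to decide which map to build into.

One network shaped both halves, so they could share fitted noise, and a tight mask would hide any in the solvent. I'll calculate unmasked FSCs from both reconstructions' unfiltered half-maps, right out to Nyquist. A high-frequency plateau or bump unique to the network's version would suggest overfitting. In that case I'll use its map only to place the arm, filtered to local resolution and clearly coarser than the onset, and refine everything against the focused map with reference restraints. If the curve is clean, I can use the improved map, though that doesn't prove it unbiased.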